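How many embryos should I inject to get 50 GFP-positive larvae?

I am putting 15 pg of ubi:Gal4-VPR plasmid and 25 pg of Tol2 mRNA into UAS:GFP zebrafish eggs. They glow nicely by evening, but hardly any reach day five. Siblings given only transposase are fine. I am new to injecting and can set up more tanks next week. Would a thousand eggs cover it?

Switch to QF-VPR with a QUAS:GFP reporter before using more eggs. Your losses are what sustained, ubiquitous Gal4-VPR is expected to cause. Most embryos tolerate the same dose of QF-VPR, which has the same activation domain, so Gal4's DNA-binding domain is the likely culprit. A thousand eggs might leave a handful of larvae, probably those expressing the least driver. If you need UAS:GFP, try Gal4 under a heat-shock or tissue-specific promoter. Either way, test several doses with transposase and count healthy green larvae on day five before scaling up.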